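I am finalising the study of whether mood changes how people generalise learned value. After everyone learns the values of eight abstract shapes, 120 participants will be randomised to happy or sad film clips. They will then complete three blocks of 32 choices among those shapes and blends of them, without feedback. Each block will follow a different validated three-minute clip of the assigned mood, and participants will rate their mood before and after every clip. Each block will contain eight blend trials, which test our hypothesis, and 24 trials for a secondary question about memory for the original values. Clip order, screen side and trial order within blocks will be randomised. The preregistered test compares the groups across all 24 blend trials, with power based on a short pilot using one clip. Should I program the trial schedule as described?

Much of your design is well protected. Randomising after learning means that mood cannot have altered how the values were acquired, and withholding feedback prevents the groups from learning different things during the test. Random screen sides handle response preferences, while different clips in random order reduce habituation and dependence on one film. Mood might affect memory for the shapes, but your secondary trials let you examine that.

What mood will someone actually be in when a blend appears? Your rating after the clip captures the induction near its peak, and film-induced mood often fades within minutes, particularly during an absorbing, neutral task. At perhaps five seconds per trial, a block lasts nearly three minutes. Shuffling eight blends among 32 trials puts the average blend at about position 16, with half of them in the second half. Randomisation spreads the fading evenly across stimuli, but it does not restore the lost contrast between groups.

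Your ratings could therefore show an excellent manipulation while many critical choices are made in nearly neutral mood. Ratings can also mislead across blocks, for a reason that rests on limited experimental evidence and does not follow from fading alone. When people keep choosing among the same stimuli without feedback, later clips can restore the reported mood while having much less influence on choices. The effect may be about half as large in the second block and smaller again in the third. Nobody is sure why, and the size is only a rough guide.

Sixteen of your 24 blends follow those later clips, whereas your power estimate rests on a first induction. Moving blends forward within each block would leave that risk untouched.

I would put all 24 blends in block one and preregister the group difference there as the primary test. Because mood may also fade within that block, place its eight memory trials mostly towards the end, with the same constraint in both groups. The remaining memory trials can fill blocks two and three, at some cost to their own sensitivity to mood. When the data arrive, plot the group difference in blend choices against trial position to see how well it lasted.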